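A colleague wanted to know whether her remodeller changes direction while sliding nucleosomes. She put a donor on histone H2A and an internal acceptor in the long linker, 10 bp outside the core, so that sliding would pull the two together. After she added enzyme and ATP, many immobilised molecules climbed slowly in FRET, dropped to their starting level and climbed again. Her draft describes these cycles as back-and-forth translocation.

That conclusion is premature. The acceptor must enter the wrapped core, where it may obstruct sliding and make the DNA slip back. She should run this construct beside matched unlabelled and exit-labelled nucleosomes in a native-gel sliding assay, comparing product intensity divided by total nucleosome intensity. If hers slides less, the cycles may be failed attempts caused by the dye. She also needs traces without ATP, since binding can give about half the rise and equally frequent resets. Only the excess reflects ATP use. Evidence for obstruction is limited and mixed, so her own gel matters.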